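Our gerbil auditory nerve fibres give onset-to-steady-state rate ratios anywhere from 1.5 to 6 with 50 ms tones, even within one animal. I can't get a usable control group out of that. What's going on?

Most likely nothing is wrong, as that range is plausible for healthy fibres. Three things usually account for it.

- Fibre types differ, with high spontaneous rate fibres generally adapting more. Split them at about 18 spikes/s.
- The ratio grows with level, because onset rate keeps rising after the steady rate saturates. Test at characteristic frequency, 30 dB above each fibre's threshold.
- Short gaps shrink the onset, especially in low spontaneous rate fibres. Allow at least 300 ms, or 1 to 2 s for those fibres.

Plot your existing ratios against spontaneous rate and level above threshold to see which dominates. Use fixed, latency-aligned windows, such as the first 10 ms and last 20 ms, because single peak bins are noisy. If subgroups get too small, use both variables as covariates.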